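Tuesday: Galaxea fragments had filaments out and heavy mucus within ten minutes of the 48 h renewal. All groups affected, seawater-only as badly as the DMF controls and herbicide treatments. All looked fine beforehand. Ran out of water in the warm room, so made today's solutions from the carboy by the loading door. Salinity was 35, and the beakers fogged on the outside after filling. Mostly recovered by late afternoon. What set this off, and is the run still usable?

Almost certainly cold shock. Fog on the outside means the beakers were below the room's dew point, so the loading door water was probably at least several degrees too cold. Filaments and mucus within minutes, followed by recovery, fit that well, and the equal reaction in seawater alone clears the DMF and herbicide.

To confirm it, measure what's left in the carboy, ideally at the same time of day. Fill a spare beaker and log its temperature in the warm room to estimate how large and long the drop was. Contamination or poor water quality in that carboy is a distant second. To exclude it, warm and aerate some, check pH, and try it on a spare fragment alongside your usual water. If only that fragment reacts, discard the batch and restart.

The run is probably usable, since the shock was brief and shared by all groups. I'd continue as follows:

- Record the deviation and score each fragment now and daily for polyp extension, mucus, colour and tissue loss.
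- Flag Tuesday's measurements taken after the renewal, and allow 24 to 48 hours before trusting sensitive endpoints. Cold can depress photosynthetic yield, just as many herbicides do.
- If you have a PAM, check that dark-adapted Fv/Fm in both control groups returns to within about 5 to 10% of earlier values.
- Analyse with and without the affected time point, and compare the dose response before and after, since treated fragments may recover more slowly.

Repeat the run if controls lose tissue, pale or remain abnormal after 48 hours, or if your main endpoint was measured that afternoon. I'd also confirm any EC50 intended as a definitive value, because controls can't reveal an interaction between cold and herbicide.

For future renewals, keep a spare carboy in the warm room, allowing at least a day to equilibrate, and check that solutions are within 0.5 °C of the beakers before pouring.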